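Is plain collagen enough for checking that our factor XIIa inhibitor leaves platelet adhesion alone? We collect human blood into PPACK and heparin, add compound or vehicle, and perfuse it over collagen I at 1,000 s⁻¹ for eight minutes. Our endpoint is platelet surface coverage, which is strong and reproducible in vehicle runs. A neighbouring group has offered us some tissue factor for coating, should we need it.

Using collagen alone is standard, and its weakness appears when measuring fibrin in recalcified blood: little forms, so FXIIa inhibition can look smaller than on collagen plus immobilised tissue factor. Reports on that vary, so check both coatings with corn trypsin inhibitor if you ever measure fibrin.

Your PPACK and heparin deliberately suppress thrombin, however, and you are measuring adhesion. There is no fibrin response to underestimate. Keep plain collagen, calculate vehicle minus treated platelet coverage for each donor, and report the mean difference with its confidence interval.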